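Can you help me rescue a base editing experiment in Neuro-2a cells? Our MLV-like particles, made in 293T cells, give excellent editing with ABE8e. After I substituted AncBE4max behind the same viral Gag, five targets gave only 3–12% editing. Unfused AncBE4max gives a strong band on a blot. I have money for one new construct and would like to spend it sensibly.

Most people would add another uracil glycosylase inhibitor, but that assumes enough editor arrives. Native Gag codons can restrict fusion production, which your unfused blot misses and speedy ABE8e may tolerate. Spend the money on the same fusion with human-optimized Gag codons, matching your producer cells. Keep the protein sequence and helper unchanged. Make both versions together, measure Cas9 relative to p30 capsid, and compare each target at matched doses. Cargo may about double, and editing rising alongside it implicates supply. Whether this beats extra inhibitor remains untested.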